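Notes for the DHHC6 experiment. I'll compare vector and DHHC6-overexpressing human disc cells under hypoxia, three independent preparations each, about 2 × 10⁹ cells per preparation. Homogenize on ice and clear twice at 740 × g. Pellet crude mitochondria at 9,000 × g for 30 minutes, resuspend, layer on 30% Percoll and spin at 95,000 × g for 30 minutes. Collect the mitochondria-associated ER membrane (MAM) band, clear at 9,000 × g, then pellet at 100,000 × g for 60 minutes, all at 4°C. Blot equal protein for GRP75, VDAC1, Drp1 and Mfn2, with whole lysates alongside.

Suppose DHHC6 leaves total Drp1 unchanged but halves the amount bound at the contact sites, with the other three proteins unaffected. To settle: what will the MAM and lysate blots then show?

Most Drp1 is cytosolic, so could carryover mask the change? It would have to rival the bound pool. Nearly all cytosol is discarded with the first 9,000 × g supernatant. The small trapped volume is diluted on resuspension, stays mainly above the MAM band in Percoll, and is depleted again at the final pelleting. What remains should be minor and similar in both groups.

At equal protein loading, and within the linear detection range, the DHHC6 MAM lanes should show about half the vector Drp1 signal, with GRP75, VDAC1 and Mfn2 unchanged. Whole lysates should show no difference in any of the four, indicating that Drp1 has been redistributed.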